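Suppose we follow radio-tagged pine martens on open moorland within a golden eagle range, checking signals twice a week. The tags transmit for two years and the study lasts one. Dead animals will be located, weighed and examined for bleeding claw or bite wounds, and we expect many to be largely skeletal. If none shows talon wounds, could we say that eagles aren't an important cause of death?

People will ask about deaths missed through flat batteries, but yours should outlast the study by a year.

The weakness is that your negative would come from specimens missing the very material being tested. When a later process destroys the trace of an earlier one, finding nothing is likely whether or not the event occurred.

A skeletal marten has little tissue left to show bleeding, so you might clear eagles of deaths that they caused. In Arctic foxes, feeding can erase the wounds while feathers stay in the mouth, presumably from a bite at the attacker. The evidence is thin even for foxes, and for martens this is only a suspicion.

It is cheap to check. Before disturbing each head, record the position of the jaws, open them, and save any feathers for identification, since martens eat birds too. Skin whatever remains of the upper neck and shoulders and look for bloody punctures. Judging by foxes, neither a sound skull nor severed ribs should rule out an eagle. Compare your findings with tracks or camera images where possible. If the sign carries over, some independently confirmed kills should have eagle feathers inside the jaws. Treat such feathers as tentative evidence of predation, and report stripped martens with empty mouths as undetermined.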